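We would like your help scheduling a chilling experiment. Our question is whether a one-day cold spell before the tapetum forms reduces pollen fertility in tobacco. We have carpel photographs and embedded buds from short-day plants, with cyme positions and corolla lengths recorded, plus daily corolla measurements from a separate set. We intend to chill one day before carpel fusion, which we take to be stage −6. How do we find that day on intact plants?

Schedule from the appearance of the inner tapetum. Carpels close slowly, and under short days it precedes fusion by roughly two days, so your proposed treatment would probably come too late.

First, section the embedded buds and record fusion, inner tapetum, outer tapetum and pistil length for each.

Next, age them. Choose a corolla length R within exponential growth. A monitored flower reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where lengths L1 and L2 bracket R at times t1 and t2. Average the intervals between successive flowers, called plastochrons, by position. Give each cyme the index n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, Ln is its length and Lnext is the next flower's length. Convert index differences to days, then subtract successive plastochrons for younger buds. This requires similar exponential growth rates in successive flowers.

Plot the scores against age, index your intact plants, and finish chilling before the inner tapetum is due. Allow about a day of uncertainty, and section companion buds at treatment to verify the timing.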